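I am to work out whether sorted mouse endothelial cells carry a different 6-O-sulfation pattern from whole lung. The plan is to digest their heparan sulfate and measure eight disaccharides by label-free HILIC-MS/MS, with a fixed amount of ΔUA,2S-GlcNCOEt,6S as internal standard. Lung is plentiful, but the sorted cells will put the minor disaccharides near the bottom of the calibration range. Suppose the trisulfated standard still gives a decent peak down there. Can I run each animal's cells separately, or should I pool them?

In this kind of assay, ΔUA,2S-GlcNAc,6S can become unmeasurable while all the other disaccharides, even the trisulfated one, still give usable peaks. It belongs in my 6-O-sulfation pattern, so the trisulfated peak can't settle the pooling question.

Background from the internal standard is the likely reason, although the evidence is limited and carry-over or contamination could also do it. If my spike does feed that channel, it will hardly affect concentrated lung digests but could mask or inflate the analyte in the sorted cells. I might then mistake a difference in input for biology. My lot may be fine, so I need to look.

Before anything concentrated goes on the column, I will inject these, ideally three times each:

1. I will run solvent alone.
2. I will run the internal standard alone at its working level.
3. I will run a mixture giving 0.025 pmol of each disaccharide per injection, both with and without the spike.

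Then I will read all eight channels. If only the spiked blank has analyte signal, my first try will be a smaller spike, watching for lost precision, or else another lot or different transitions. I will repeat the injections to see whether that helped. Signal in both blanks sends me looking for carry-over or contamination. If both are clean but spiking weakens the analyte, I will suspect ion suppression. If they are clean and the peak is weak even unspiked, I will turn to sulfate loss, adducts, adsorption and poor ionisation.

Should background remain, I will set reporting limits from replicate spiked blanks and call blank-level signals not detected. Subtraction would remove a steady bias but leave its noise. Any new lot gets fresh blanks.

I will run the animals separately if one animal's expected ΔUA,2S-GlcNAc,6S is measurable and clears that channel's own limit. Otherwise I will pool enough cells to clear it.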